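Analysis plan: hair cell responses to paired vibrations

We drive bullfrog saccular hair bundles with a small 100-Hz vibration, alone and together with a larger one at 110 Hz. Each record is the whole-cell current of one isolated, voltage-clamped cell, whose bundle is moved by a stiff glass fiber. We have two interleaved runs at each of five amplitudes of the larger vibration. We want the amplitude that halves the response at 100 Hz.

A neighboring frequency can remove deceptively little signal when an electrode pools many hair cells along a traveling wave, because the affected cells differ in phase and their currents largely cancel. Here each current comes from one cell whose bundle moves as a unit. There is no spatial cancellation to avoid, so we will keep the 110-Hz stimulus and compare amplitudes as usual.

We will discard runs with unstable leak or series resistance, average the sweeps, and Fourier transform a one-second steady segment. Half the complex difference between runs will provide a noise estimate. At each amplitude of the larger vibration, we will divide the 100-Hz current amplitude by its value with the small vibration alone.

We will plot this fraction against the logarithm of the larger displacement and interpolate to 0.5. Cells that never reach 0.5 will be reported as exceeding the tested range. Results will be summarized with the cell as the unit, and a small reduction will be taken to mean weak suppression.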